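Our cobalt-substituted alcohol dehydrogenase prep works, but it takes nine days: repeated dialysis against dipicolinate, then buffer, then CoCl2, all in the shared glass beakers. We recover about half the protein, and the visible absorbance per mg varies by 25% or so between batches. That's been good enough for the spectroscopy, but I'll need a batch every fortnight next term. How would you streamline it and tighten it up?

I'd replace most of the dialysis with desalting columns, aiming for two or three days. Trial a small portion with dipicolinate added directly at your current concentration and pH, follow activity to below 5%, then desalt and add a few equivalents of CoCl2 per site under nitrogen. Desalt again once the visible band plateaus. Compare the spectrum with an old batch to check you're substituting the same sites.

The variation is probably zinc from the shared glass, so use dedicated plasticware and Chelex-treated buffers. Spin samples before reading, check cobalt and zinc by ICP initially, and measure recovery at each step. If the apoprotein precipitates, fall back on dialysis cassettes with frequent changes.

Also test freezing an aliquot in liquid nitrogen. If it survives, one large batch could cover the term.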